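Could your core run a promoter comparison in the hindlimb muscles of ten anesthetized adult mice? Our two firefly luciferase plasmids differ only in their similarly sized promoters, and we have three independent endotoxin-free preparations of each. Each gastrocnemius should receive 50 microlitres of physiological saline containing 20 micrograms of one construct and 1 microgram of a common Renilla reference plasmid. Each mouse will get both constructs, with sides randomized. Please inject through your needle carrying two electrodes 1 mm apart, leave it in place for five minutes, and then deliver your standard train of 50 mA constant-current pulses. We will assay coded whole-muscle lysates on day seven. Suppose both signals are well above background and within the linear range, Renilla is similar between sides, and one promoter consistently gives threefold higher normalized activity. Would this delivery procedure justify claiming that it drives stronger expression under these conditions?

Electrodes 1 mm apart produce a field concentrated near the needle, so the pulses will probably reach only part of the tissue bathed by 50 microlitres. At constant current, the field also depends on local conductivity, and conductive saline may weaken it. The five-minute wait allows some fluid to disperse. Delivery could therefore be inefficient, and some expression may come from the unassisted plasmid uptake that occurs in skeletal muscle.

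Would any of that favour one promoter? Both plasmids are of similar size and arrive in the same solution, at the same dose, under the same pulses. Poor delivery would matter if it left signals near background, where ratios become unstable, but both reporters are well above background and within the linear range. Untransfected tissue in a whole-muscle lysate dilutes both together. The claim concerns relative expression and does not depend on how many fibres were reached or how much the pulses helped.

Unequal injections are handled by the co-delivered Renilla, the pairing within mice and the randomized sides. A strong promoter can sometimes suppress a reference plasmid and inflate the normalized value, but that would appear as lower Renilla on one side. With Renilla similar, the threefold difference lies in the firefly signal. A single unusually good or contaminated DNA batch is also an unlikely explanation for a consistent result with three endotoxin-free preparations of each construct, and coding protects the assay from expectation.

Needle injury and pulsing can cause inflammation and regeneration, to which promoters may respond differently, and their ranking could change over later weeks. Those possibilities would matter for a claim about undisturbed muscle or lasting expression. Here they are part of the stated conditions, namely mouse gastrocnemius seven days after this procedure.

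A consistent threefold difference across ten paired animals would support, with good confidence, the claim that one promoter drives stronger expression under these conditions. The delivery procedure is adequate for that purpose, and the core should run the comparison as proposed.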